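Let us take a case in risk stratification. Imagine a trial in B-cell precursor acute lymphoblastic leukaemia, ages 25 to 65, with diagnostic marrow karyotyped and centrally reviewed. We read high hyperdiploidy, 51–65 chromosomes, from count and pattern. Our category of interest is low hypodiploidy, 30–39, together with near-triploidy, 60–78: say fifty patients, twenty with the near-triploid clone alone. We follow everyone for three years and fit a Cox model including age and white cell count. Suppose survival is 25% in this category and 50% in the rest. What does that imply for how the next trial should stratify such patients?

We might first ask whether the twenty patients with only a near-triploid clone belong here, since counts of 60–65 overlap with high hyperdiploidy. Near-triploidy in this disease usually arises by doubling of a low hypodiploid clone, which leaves a characteristic pattern of mostly two or four copies of each chromosome. We have classified by pattern as well as count, with central review, so few cases should be misplaced. Any high hyperdiploid patients included by mistake would tend to improve the category's survival, so they would not explain its poor outcome.

Survival of 25% against 50% corresponds to a hazard ratio of about two. With some 37 deaths in the category and a much larger comparison group, we would expect a confidence interval of roughly 1.4 to 2.8. These patients tend to be older, so we take the final estimate from our Cox model. Provided the excess persists there, the next trial should stratify low hypodiploidy and near-triploidy together as one high-risk group, including patients with the near-triploid clone alone.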